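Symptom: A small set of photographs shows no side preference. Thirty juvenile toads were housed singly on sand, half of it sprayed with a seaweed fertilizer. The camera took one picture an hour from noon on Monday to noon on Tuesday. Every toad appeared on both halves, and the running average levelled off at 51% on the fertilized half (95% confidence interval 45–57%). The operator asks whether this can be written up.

The pictures run from noon to noon, covering a whole day and night. An even split is inconclusive when observation ends after an hour or so, because toads may not yet have chosen resting places. These animals had time to choose, used both halves and gave a stable average. Hourly sampling costs a little precision but barely shifts mean occupancy.

Write it up as usual. State that no avoidance was detected over 24 hours on sand, and give the estimate and interval, which argue against strong average avoidance under those conditions.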